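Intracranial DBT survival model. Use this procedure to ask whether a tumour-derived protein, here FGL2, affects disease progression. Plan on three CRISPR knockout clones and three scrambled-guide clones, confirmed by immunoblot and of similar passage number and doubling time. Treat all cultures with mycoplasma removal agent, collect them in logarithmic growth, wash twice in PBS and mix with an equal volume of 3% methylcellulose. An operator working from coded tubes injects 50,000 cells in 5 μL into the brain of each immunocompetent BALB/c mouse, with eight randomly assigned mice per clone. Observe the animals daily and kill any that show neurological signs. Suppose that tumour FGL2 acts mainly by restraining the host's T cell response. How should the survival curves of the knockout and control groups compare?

An intracranial survival model reveals immune effects only if the tumour normally grows in a compatible host with working T cells. DBT is a BALB/c-derived glioma, so these mice meet both requirements. Editing could introduce foreign antigens such as Cas9, but similarly prepared scrambled-guide clones share that exposure.

The method also relies on equal cell counts giving similar live inocula. If FGL2-deficient cells tolerated washing or methylcellulose poorly, a smaller starting load could mimic slower progression. However, FGL2 is largely a secreted immune regulator, the clones grow at similar rates, and handling is identical and coded. Even a twofold loss would cost only one doubling, roughly a few days. Explaining weeks of extra survival would require a severe defect shared by three independent clones, which is unlikely.

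The knockout curves should therefore lie to the right of the controls. Control mice should reach the neurological endpoint within roughly three to five weeks, whereas knockout recipients should survive substantially longer, with a plateau of long-term survivors if T cells clear the tumours. Under the stated mechanism, T cell depletion should largely abolish that advantage.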